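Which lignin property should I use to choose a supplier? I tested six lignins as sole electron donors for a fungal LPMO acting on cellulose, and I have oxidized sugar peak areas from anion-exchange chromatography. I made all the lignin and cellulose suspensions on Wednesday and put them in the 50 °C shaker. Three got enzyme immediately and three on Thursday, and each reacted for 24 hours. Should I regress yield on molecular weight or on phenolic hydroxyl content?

Fit neither yet, because lignin identity is confounded with waiting time. Thursday's suspensions sat warm for a day without enzyme, which can itself cut the yield. Equal reaction times do not fix that, and your regression could blame a good lignin for its handling. Although dissolved phenolics probably ferry the electrons, keeping all the liquid does not guarantee protection. Nobody is sure whether the lignin or the cellulose changes.

Repeat all six from dry powder, in replicate. Bring lignin (10 mg/mL), swollen cellulose (2% w/v), buffer and LPMO (25 mg per gram of cellulose) together in one sitting. If you need two days, assemble fresh tubes of every lignin each day. Skip any prewash, since soaked, washed solid may support almost no activity.

Subtract blanks, then plot yield against both properties. Low molecular weight and plentiful free phenolic groups are the promising signs, though six samples may not separate them.

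The timing evidence is slim and other groups' findings are mixed. Check yours by including one lignin under both schedules and comparing corrected peak areas.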